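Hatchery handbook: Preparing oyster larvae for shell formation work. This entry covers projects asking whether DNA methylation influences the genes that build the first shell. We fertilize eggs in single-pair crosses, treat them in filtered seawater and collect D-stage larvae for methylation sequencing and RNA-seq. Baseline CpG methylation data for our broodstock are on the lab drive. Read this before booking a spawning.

The usual shortcut is to raise the dose of a familiar inhibitor until methylation halves. With cytidine analogs, invertebrate embryos may die long before that happens.

1. Test several compounds together, with matched solvent controls. Include GSK-3484862 at about 5 µM and zebularine at 10, 25, 50 and 100 µM. Neither is guaranteed in oysters, and even relatives respond differently.

2. Score cleavage, gastrulation, survival and shell shape. Tally disorganized embryos apart from small, patterned larvae, because the latter remain usable.

3. Run shallow enzymatic methyl sequencing, with conversion controls, on at least three crosses, because appearance cannot reveal demethylation. Subtract each treated methylated CpG fraction from its control, and record absolute and relative loss.

4. Adopt the lowest dose that consistently demethylates and preserves gastrulation and body plan. A few percent may be all that is achievable.

5. Book roughly 8(s/d)² + 2 crosses for 80% power, where d is the mean paired loss and s is the standard deviation of the losses. Confirm the global loss again in those crosses.

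6. Treat shell gene responses as provisional until independently supported, because an effective drug can still be toxic.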